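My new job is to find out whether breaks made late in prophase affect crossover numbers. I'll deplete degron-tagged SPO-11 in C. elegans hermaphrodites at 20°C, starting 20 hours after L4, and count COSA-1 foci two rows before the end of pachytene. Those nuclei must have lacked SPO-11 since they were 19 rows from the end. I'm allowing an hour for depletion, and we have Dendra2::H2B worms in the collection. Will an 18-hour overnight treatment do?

Eighteen hours assumes that 17 rows take 17 hours. But the pace falls along the gonad, from around 1.2 rows per hour just after the transition zone to 0.8 from mid-pachytene and 0.57 toward the end. My whole window lies in the slow part, where 0.68 is the working average.

At that speed, 17 hours without SPO-11 covers only about 12 rows. My nuclei would keep the protein until roughly row 14. I could then see normal foci and dismiss late breaks, when SPO-11 had actually been present for five rows of my window.

I can't take the regional speeds on auxin for granted, so the Dendra2 worms go on the same plates first. I'll convert rows 19–21 from pachytene's end at 405 nm in at least five gonads and recount ten hours on. About eight rows of movement lets me keep 0.68. Anything clearly different means using my own value and timing late pachytene too.

For now, 17 ÷ 0.68 is 25 hours, plus one for depletion. I'll book dissection for 26 hours after transfer.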